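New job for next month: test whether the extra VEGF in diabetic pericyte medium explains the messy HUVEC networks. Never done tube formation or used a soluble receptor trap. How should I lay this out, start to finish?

Spend week one getting reliable networks. Thaw growth factor reduced Matrigel overnight on ice, add 50 µL per well to a chilled 96-well plate and set it for 30 minutes at 37 °C. Seed 10,000 to 15,000 HUVECs, below passage six, and image at 6 and 16 hours.

Meanwhile, collect 24-hour normal and diabetic pericyte media in low-serum, VEGF-free medium, normalise to cell number and measure VEGF.

Preincubate each for an hour with VEGFR1-Fc or matched control Fc. Include unconditioned medium and normal medium spiked with VEGF to diabetic levels, with and without trap. Run triplicates across three batches, scoring meshes and junctions blind with ImageJ's Angiogenesis Analyzer.

Titrate the trap first, in twofold steps down from about 1 µg/mL in both media, since removing all VEGF can also spoil networks and hide a rescue. Choose the lowest dose that restores diabetic-medium networks without harming normal ones. The trap binds PlGF and VEGF-B too, so confirm any rescue with anti-VEGF-A, also titrated.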